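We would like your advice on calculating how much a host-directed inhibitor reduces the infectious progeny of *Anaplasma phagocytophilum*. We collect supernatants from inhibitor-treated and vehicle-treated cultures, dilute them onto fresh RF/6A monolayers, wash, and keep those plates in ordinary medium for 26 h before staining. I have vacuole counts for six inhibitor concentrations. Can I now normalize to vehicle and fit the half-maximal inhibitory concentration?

Hold off on the fit, because those counts no longer measure what you plated. Bacteria begin leaving vacuoles on the readout plate at around 18 h, erasing first-round vacuoles and founding others. Expect a severalfold undercount by 26 h. Normalizing would cancel it only if every sample lost the same proportion, which you have not established.

Repeat the collection and plate each supernatant immediately in duplicate twofold dilutions. At 16 h, give all readout wells 105 µM chloramphenicol to hold the bacteria inside their vacuoles, and maintain it until fixation at 24 h. **Keep chloramphenicol out of the source cultures**, where it would suppress the very release you are measuring.

Convert the mean vacuoles per field to a whole-well count using the area ratio, multiply by the fold dilution, and divide by the milliliters plated. Express each titer as a percentage of vehicle, then fit against log concentration.

Inspect the wells first, since clusters of single-bacterium vacuoles suggest escape. These times are known for just one strain. If yours differs, locate release with hourly supernatant transfers and treat two hours beforehand.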